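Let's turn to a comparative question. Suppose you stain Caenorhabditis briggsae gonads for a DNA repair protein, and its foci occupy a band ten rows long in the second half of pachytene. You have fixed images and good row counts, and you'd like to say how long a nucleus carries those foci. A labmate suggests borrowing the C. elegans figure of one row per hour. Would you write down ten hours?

That figure falls short even in C. elegans. There, nuclei slow from about 1.2 rows per hour leaving the transition zone to 0.8 from mid-pachytene and 0.57 late, so mid-to-late pachytene takes about half again as long as you'd predict. A related worm could slow too, so measure locally. With a photoconvertible histone, mark nuclei where your band begins in at least five gonads. Count their distance from pachytene's end immediately and ten hours later. Rows moved divided by elapsed hours is your rate. Divide your ten rows by that rate, and report that duration.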